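An imaging scientist would naturally assume that lights switched off cannot disturb a scan. Yet they can still add radio noise to faint deuterium signals, probably because their drivers stay powered until the breaker is opened. The word "off" describes a setting, and only comparison with complete disconnection shows how much activity remains.

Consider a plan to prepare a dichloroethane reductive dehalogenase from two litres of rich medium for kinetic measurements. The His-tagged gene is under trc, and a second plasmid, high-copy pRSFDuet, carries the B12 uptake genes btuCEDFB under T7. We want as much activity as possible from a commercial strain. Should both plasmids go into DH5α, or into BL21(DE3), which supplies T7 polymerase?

The case for the second host assumes that a part stops working entirely without its normal trigger, whereas a small residue, multiplied many times, can remain effective. Leaving out the polymerase corresponds to flicking the light switch, and leaving out the uptake genes to opening the breaker. In DH5α, background transcription across many plasmid copies may provide ample transporter, though this has not been measured. Here the residue is welcome, and overlooking it could cost us the better host.

Start with DH5α and both plasmids. The helper can roughly double cobalt loading and activity without T7 polymerase. Separately, trc expression in DH5α can give severalfold more activity than in BL21(DE3). That ranking rests on one enzyme, so confirm it in small cultures, including an empty-vector control for the helper. Supply 1 µM hydroxocobalamin, then iron and cysteine, and induce anoxically with 1 mM IPTG overnight at 15 °C. Scale up whichever forms the most product per amount of cells.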